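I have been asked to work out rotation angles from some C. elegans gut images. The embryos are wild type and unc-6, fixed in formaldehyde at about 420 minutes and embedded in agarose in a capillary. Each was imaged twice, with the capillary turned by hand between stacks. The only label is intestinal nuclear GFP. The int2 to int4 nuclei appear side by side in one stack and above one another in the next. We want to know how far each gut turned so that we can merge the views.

My first question is whether the nuclei can move independently of their cells. They can during intestinal twist in a living embryo, where nuclei may reach dorsal and ventral positions while the cells stay left and right. That makes severe mutants such as unc-6 look mild, and it is why developmental rotation is scored from membrane boundaries against the midlines.

These embryos were fixed before either stack was taken. Nuclei, membranes and surrounding tissues all turned together with the capillary, so the nuclei are sound landmarks. I will use ordinary rigid registration.

1. I will convert voxel coordinates to micrometres, because unequal spacing in z and xy would distort the angles.
2. I will segment the intestinal nuclei in both stacks and calculate their centroids. Using the whole gut gives me more landmarks than the three rings alone.
3. I will match nuclei between views, starting with the four in int1 and working backwards. Distances between nuclei are preserved, which helps resolve ambiguous partners. I need at least three points that are not in a line, and preferably many more.
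4. I will subtract each set's mean position and find the least-squares rotation matrix R, excluding reflections. The angle is arccos((trace(R) − 1)/2), and the translation carries the rotated first mean onto the second.
5. I will check that the fitted axis runs along the capillary and that the remaining mismatches are small compared with a nuclear diameter. Large mismatches would send me back to look for swapped partners or a damaged specimen.
6. I will apply the transform to the first stack, inspect the overlay for doubled nuclei, and merge the views.

I can then hand over each merged stack with its angle and fitting error. The angle describes how far the specimen turned between exposures, and nuclear GFP is sufficient to measure it in either genotype.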